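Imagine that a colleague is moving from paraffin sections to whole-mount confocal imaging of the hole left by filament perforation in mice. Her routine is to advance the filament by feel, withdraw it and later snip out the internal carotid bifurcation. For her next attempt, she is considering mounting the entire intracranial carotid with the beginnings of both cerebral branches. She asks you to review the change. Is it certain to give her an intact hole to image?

No. It covers the known puncture sites, but how reliably it recovers an intact tear isn't established. It is still the first thing to try. The filament can pierce the proximal intracranial carotid, even when resistance is felt, so her routine snip can leave the hole behind, whichever microscope she uses.

She should collect from the carotid canal onward, including a middle cerebral stump and the proximal anterior cerebral artery, and image from the proximal end. If no complete breach appears, she should examine the stump in the skull base.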